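Spinning a vaccine sample removes its aluminium adjuvant but leaves the preservative thimerosal in solution. In a competitive antibody assay, that preservative lowers the signal, possibly by harming the coating antigen or antibody. Since less signal means more antigen in this format, potency can be overstated.

Parasite testing errs the other way. DNA prepared from cat faeces can retain substances that slow PCR, so infections are undercounted. In each case an incidental component depresses the response, and the analyst attributes the change to the target.

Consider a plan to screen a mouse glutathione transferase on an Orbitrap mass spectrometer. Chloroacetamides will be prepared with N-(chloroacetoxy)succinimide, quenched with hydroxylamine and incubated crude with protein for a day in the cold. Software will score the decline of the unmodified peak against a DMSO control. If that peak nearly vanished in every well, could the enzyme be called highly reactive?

The test wells receive reaction leftovers that the control never sees. Hydroxylamine corresponds to the preservative or the faecal inhibitor, and could lower the whole protein signal. Because this scoring rewards disappearance, the error would run as in the vaccine assay, exaggerating activity. Reactivity cannot be claimed without adduct peaks.

The quench causes signal loss in certain deubiquitinases, including OTUD7B but not its close homologue OTUD7A. Whether it affects this transferase must be tested. Incubate the enzyme under screening conditions with DMSO, hydroxylamine alone, and amine-free mixtures with and without quenching. A fall in absolute signal with hydroxylamine alone would implicate it. In that event, screen unquenched if the corresponding blank is mostly unmodified. Score expected single adducts alongside reagent-only controls, disqualify multiple labelling, and confirm each hit in purified form.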